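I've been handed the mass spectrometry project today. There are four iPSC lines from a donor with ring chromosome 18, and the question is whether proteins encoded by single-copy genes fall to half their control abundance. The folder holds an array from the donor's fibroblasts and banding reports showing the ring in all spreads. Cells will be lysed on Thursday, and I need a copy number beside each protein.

That folder can't supply my copy numbers. Rings can shed or duplicate large segments in iPSCs while still appearing in every spread, even if the fibroblasts were stable. I could mistake a new deletion for protein regulation. On Thursday I'll split each line's harvest between lysis and a SNP array. For every segment I'll calculate C = 2 × 2^L from its log2 ratio L, calibrated against regions of known dosage. Only values within noise of one or two get those labels. Intermediate values stay continuous, and gains get their own flag.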